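Dear colleague,

A thin ring of liver cells still stains for the enzyme that activates carbon tetrachloride in mice whose blood vessel lining cannot secrete Wnt signals. You would expect a dose to kill that ring, yet there can be no detectable injury. Possibly the cells activate too little of the chemical.

I keep this example because it shows how machinery can look ready without delivering its effect. Now to your plan.

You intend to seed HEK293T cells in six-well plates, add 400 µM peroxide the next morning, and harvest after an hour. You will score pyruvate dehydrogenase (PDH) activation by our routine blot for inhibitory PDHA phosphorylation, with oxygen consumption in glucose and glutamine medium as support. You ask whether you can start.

You too would be judging an outcome by an appearance of readiness, which says nothing about the remaining steps. Your fading band corresponds to the stained ring, and pyruvate oxidation to the injury that may never come. The complex also needs its DLAT subunit, which your antibody ignores, so you risk calling it activated when it is impaired.

Unlike the liver's shortfall, this one has a known cause. Peroxide can reversibly oxidise three DLAT cysteines, and activity then falls even though the inhibitory phosphate has gone. Oxygen consumption may climb anyway, fed by glutamine. Other groups have had mixed results, so find out what our cells do.

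Please add a direct activity assay before starting. Prepare mitochondria with phosphatase inhibitors, normalise to protein, and read the kit's buffer recipes, since a reductant could wipe out the inhibition. Then run your respiration wells with and without a glutaminase inhibitor.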